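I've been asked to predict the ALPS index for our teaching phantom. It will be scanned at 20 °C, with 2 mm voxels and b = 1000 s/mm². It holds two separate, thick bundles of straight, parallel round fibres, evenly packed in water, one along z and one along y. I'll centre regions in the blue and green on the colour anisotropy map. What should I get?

I'd be trusting a display of the dominant direction to tell me what a voxel contains. A hidden minority can raise a score and be mistaken for the thing measured. In brains, left–right crossing fibres do that to ALPS without changing the colour.

That requires a second fibre population within the voxel, though. Each of these bundles has one orientation, and they never meet, so colour describes them adequately. Diffusion should be equal in both directions across each bundle, making numerator and denominator match. I'll place the usual 2 × 2 voxel regions on the ordinary map and expect an index close to 1.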